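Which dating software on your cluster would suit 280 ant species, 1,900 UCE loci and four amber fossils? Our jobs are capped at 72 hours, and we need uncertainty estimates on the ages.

I'd use MCMCTree, part of PAML, with its approximate likelihood method. It gives credible intervals on every age and should handle 280 species within 72 hours. I can't see what's installed on the cluster, but try "module avail paml" or install it through Bioconda.

Estimate the topology from all loci in IQ-TREE, then use SortaDate to pick 100–200 well-sampled, clocklike loci for dating. Start with one to three partitions, HKY+G and independent rates (clock = 2). Calculate the gradient and Hessian once (usedata = 3), then run four chains as separate jobs (usedata = 2), timing a short pilot to size them for about 60 hours. Look for agreement between chains and effective sample sizes above 200.

Use each amber deposit's youngest defensible age as a minimum, check crown versus stem placement, and give the root a justified soft maximum. Run without data first (usedata = 0) to see the effective priors, and try a second root maximum, since that can matter more than adding loci.

If the chains are too slow, RelTime in MEGA gives ages with confidence intervals much faster. BEAST 2 is better if you want fossils as tips, though you'd need far fewer loci and resumed jobs. I'd keep treePL as a cross-check, because its bootstrap intervals omit most rate and calibration uncertainty.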